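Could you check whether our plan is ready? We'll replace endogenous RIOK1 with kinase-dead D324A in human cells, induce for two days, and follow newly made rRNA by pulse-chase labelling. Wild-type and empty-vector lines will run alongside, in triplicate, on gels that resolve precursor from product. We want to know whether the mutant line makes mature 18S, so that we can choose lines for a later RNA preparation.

My first thought was that you are testing rescue by a nominally inactive enzyme, and those can retain enough activity for a step that happens once per particle. D324A probably does split ATP, since it appears to hold ADP and a phospho-aspartate on matured 40S subunits. That undermines anyone who takes rescue as proof that catalysis is unnecessary.

Your decision, though, depends only on whether mature 18S appears. The labelled band answers that whether the mutant splits one ATP or none, so measuring its chemistry could not change your choice. Go ahead with the three lines, and compare their mature fractions at the end of the chase.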